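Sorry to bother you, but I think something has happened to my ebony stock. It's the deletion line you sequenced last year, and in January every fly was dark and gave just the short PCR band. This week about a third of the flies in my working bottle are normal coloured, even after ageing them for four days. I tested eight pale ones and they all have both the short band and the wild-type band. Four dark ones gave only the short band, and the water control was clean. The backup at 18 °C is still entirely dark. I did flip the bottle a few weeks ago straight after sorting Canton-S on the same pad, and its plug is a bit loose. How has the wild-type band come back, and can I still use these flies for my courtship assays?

Almost certainly some Canton-S got into the bottle, probably from the shared pad or past the loose plug. A deletion can't revert, and your pale flies have both bands, as expected of heterozygotes. It's a common accident, and your backup should put it right.

Don't use this bottle for courtship, even the dark flies. After a few weeks, they may carry Canton-S background that could affect behaviour, and neither colour nor this PCR would reveal it.

1. Discard the working bottle and any cultures made from it.
2. Test about ten backup flies by PCR, with a pale fly as a heterozygous control and a water blank. Expect only the short band.
3. Expand the backup at 25 °C in fresh bottles with snug plugs, keeping a separate copy at 18 °C.
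4. Check that the offspring are all dark, then collect virgins and age them as usual. Use flies reared entirely at your normal temperature, and allow three to four weeks before assays.

If the backup shows a wild-type band, set up single pairs using dark virgins and keep lines whose parents both give only the short band.

Flag any courtship data collected since that flip, and repeat those experiments if they used this bottle. In future, clear and wipe the pad between genotypes, and flip stocks without anaesthesia.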